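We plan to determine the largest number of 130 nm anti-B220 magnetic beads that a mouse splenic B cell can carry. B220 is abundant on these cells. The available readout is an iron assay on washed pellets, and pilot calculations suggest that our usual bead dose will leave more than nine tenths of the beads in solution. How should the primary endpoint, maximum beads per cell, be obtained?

The usual first choice would be to fit one binding time course and report its plateau. We will not rely on that. On human T cells and monocytes, 150 nm antibody-coated beads can stall at a third to a half of the attainable load while about 95% remain free. The cause is unsettled, and we treat the same shortfall as a risk in mouse cells.

Borrowing the human recipe, we will incubate 10^6 cells with 16 µg of beads in 100 µL of PBS with 5% BSA for 30 minutes at 4 °C, mixing every 10 minutes. We will then pellet, resuspend and repeat, with 48 µg in round two and 16 µg in each later round. Parallel tubes will be washed and assayed after every round, alongside B220-negative cells, because background accumulates and pelleted aggregates register as iron.

We will claim no advantage over one incubation of equal total dose and time, since none is established. The endpoint will be the background-corrected load at which another round and a higher dose add nothing.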